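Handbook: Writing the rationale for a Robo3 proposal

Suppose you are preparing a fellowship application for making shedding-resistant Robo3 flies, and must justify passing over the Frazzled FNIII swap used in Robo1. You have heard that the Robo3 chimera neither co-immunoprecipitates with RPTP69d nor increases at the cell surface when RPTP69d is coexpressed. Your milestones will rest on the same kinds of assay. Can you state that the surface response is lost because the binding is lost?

You can give it as the likely cause, but not as a settled one. In cultured cells, the swap leaves Robo3's cleavage pattern unchanged, eliminates detectable RPTP69d binding and removes the surface response. Build the section as follows.

1. State those three facts without qualification. They justify rejecting the construct, since its phenotype could not be credited to shedding alone.

2. Word the link to match its strength. You could write, "RPTP69d fails to raise the chimera's surface level, most plausibly because the two proteins no longer associate." Replacing whole domains can alter several properties together, which is why the qualifier belongs there.

3. Leave the reason for failed binding open. Saying that RPTP69d docks on the FNIII domains would claim more than a missing co-immunoprecipitation can tell you.

4. Make locating the cut the first milestone, using truncation standards or mass spectrometry of the new terminus. Propose small deletions or substitutions there as the leading attempt, since they disturb less of the native receptor. List different swap boundaries as a fallback.

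5. Commit to expressing every candidate beside wild type, with and without RPTP69d, and blotting both lysates and medium. Fragments in an extract need not have come from the surface, so the medium is essential.

6. Include co-immunoprecipitation, with the Frazzled chimera as the non-binding control. Measure the surface fraction as biotinylated, pulled-down Robo3 divided by input Robo3. A cleavage blot alone would miss a defect in either property.

7. Define success as less ectodomain in the medium with binding and the RPTP69d-driven surface rise retained. Add a cleavage check in fly neural tissue, where processing could differ from that in culture.

Submit the rationale with lost binding as the favored explanation, and make the fly work conditional on a candidate meeting all three criteria.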